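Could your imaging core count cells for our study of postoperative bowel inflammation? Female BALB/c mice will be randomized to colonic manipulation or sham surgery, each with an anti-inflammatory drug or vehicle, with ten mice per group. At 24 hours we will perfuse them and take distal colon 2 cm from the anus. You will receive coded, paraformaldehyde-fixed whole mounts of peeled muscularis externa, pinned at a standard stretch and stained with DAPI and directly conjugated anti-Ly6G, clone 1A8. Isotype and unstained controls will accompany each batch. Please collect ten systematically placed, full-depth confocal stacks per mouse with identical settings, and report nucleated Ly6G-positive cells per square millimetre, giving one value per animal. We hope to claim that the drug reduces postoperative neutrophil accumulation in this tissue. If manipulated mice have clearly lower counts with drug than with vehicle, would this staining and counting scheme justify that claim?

Lower counts would mislead if the drug made neutrophils harder to detect, or if the cells being lost were something else. The second possibility is small. Clone 1A8 recognizes Ly6G without the Ly6C cross-reactivity of Gr-1, so the monocytes that also enter manipulated bowel should not be counted. Direct conjugation avoids secondary antibody binding to mouse immunoglobulin, and the controls would expose appreciable autofluorescence or nonspecific binding to resident macrophages.

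Detection also looks secure. Peeled mouse muscularis is on the order of a tenth of a millimetre thick, within reach of ordinary whole-mount staining and confocal imaging. Ly6G is abundant, so a modest change in expression should leave cells well above background, and the endpoint is cell number rather than brightness. If dense infiltrates depleted antibody locally or made neighbouring cells hard to separate, the undercount would fall mainly on the most inflamed tissue. That would shrink a true benefit of the drug and could not readily create one.

Could the denominator differ between groups? Oedema thickens the wall, but full-depth stacks expressed per unit area capture the cells however far they are spread vertically, and standard pinning controls the stretch. Perfusion removes most circulating cells, so a change in blood counts should contribute little. Infiltration is patchy, but ten fields a few hundred micrometres wide cover around a square millimetre. Even a hundred cells in that area would give a counting error near 10%, probably below the variation between mice. Systematic placement and coding keep the remaining patchiness from favouring either group, and one value per animal is the correct unit of analysis.

The sham groups will show whether manipulation caused accumulation and whether the drug shifted the baseline. The counts cannot distinguish reduced entry from faster clearance, but the proposed claim does not depend on that distinction. A clear reduction would give good grounds for saying that the drug reduces neutrophil accumulation in distal colonic muscularis at 24 hours, and the core should accept the work as specified.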